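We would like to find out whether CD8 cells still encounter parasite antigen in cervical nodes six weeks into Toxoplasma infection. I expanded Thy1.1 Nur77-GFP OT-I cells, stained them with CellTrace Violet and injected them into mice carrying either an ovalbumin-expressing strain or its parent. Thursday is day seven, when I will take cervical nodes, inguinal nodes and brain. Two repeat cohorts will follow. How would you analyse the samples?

Most people would start by comparing GFP, but a week after transfer, expanded cells can be equally bright in both infections even though antigen has driven extensive division. The reason is unknown and the evidence comes from one model, so trust GFP only if it separates your own groups. Let the dye decide.

1. Identify donors by Thy1.1, since the most divided cells will have lost their violet signal.
2. Draw the fully diluted gate on unlabelled host CD8 cells.
3. Calculate F = 100 × fully diluted donors / all donors for every sample.
4. Within each node type, subtract the parental group's mean F from the ovalbumin group's, treating cohort as a block.

A reproducibly positive difference shows antigen-dependent stimulation. Dilution can be around fivefold above background while GFP shows nothing. As a check, fully diluted donors should accumulate in brain only with ovalbumin.

Do not treat inguinal nodes as negatives, because they can match cervical nodes even when parasite DNA is scarce outside the brain. Divided cells also travel, so locating recognition requires an earlier harvest or blocking egress after homing.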